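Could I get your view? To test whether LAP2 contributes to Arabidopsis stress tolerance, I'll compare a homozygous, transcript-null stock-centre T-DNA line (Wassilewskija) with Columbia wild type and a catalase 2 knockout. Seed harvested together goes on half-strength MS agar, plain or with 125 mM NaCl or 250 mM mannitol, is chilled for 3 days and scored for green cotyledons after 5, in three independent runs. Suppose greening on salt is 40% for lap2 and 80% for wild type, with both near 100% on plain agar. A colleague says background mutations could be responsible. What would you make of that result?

Your colleague's concern is reasonable, since T-DNA lines average roughly one to two insertion loci and can carry untagged mutations. However, a stray lesion would have to hit one of the minority of genes that strongly affect greening on salt, which is possible but not the likeliest explanation.

The much larger background difference is that your mutant is Wassilewskija and your control is Columbia. Set against a handful of transformation-induced lesions, these accessions differ at hundreds of thousands of sites. Accessions can differ by tens of percentage points in greening at 125 mM NaCl, enough to cover your whole 40-point gap. Day 5 also probably falls on the steep part of the greening curve under salt, where a day's delay could produce that gap. Plain agar offers little reassurance because both lines have already reached the ceiling, and three runs would simply reproduce any accession effect.

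I would conclude that this line greens less well on salt than Columbia, but that the difference cannot yet be attributed to LAP2. Repeat with the parental Wassilewskija, ideally also wild-type siblings from a backcross, using seed grown together, and compare cat2 with its own parent. If Wassilewskija also gives about 40%, accession explains the result. If it gives about 80%, complementation or a second allele would then address your colleague's concern.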